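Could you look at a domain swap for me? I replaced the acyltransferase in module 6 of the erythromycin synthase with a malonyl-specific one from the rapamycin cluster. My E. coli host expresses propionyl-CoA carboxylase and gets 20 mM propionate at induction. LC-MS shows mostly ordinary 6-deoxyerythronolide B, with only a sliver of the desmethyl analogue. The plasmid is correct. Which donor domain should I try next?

Your product ratio arises from enzyme selectivity multiplied by substrate supply. Propionate boosts methylmalonyl-CoA while native malonyl-CoA stays scarce, so even a good malonyl domain can make mostly methyl product.

Keep this donor for now. Add Rhizobium trifolii matC and matB to import and activate malonate, since feeding it alone does little. At induction, supply 20 mM neutralized sodium malonate alongside the propionate. Compare both hosts with and without malonate, checking that desmethyl titre itself rises. The ratio can shift over a hundredfold, though domains may differ, so judge yours from the supplemented cultures.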